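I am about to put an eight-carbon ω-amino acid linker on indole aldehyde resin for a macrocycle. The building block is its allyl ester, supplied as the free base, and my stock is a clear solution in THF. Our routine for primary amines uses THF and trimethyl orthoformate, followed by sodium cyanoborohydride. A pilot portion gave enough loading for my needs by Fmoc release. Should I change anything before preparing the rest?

Your linker is an ester that already dissolves in THF. Special conditions are needed when an unprotected, poorly soluble ω-amino acid has to be loaded from 3:2 acetic acid/methanol. In that medium, 3 Å molecular sieves appear to load considerably more than orthoformate does. You have no such solubility obstacle, and your pilot meets your needs.

Go ahead with your routine. Form the imine in THF with orthoformate, reduce in a vented vessel in the hood, and dispose of the liquids as cyanide waste. Assay the finished batch and calculate your couplings from that value.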